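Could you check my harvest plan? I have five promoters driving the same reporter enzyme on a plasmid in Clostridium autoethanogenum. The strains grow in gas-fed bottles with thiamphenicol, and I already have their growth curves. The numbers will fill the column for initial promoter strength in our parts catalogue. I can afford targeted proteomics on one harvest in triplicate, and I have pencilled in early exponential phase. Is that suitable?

An enzyme's share of soluble protein reflects its synthesis, its breakdown and its dilution by growth. During steady exponential growth these approach a balance, so the same reporter on the same backbone gives a reproducible comparison of promoters.

That snapshot can mislead when it is used to pick a strain that must keep producing after growth slows. Similar early levels can diverge, and plasmid expression can fade despite selection, so such a choice calls for a harvest at entry to stationary phase. Your catalogue records initial strength, which later changes cannot alter. Keep your exponential harvest.

Use your curves to catch all five strains at the same growth stage, with matching antibiotic and pH conditions. Collect up to 50 mL per culture, since the cells will be sparse. Chill the samples, spin at 4,000 × g for 10 minutes at 4 °C, and freeze at −80 °C. Measure the reporter against peptide standards, and enter the mean nanograms per microgram of soluble protein, with its spread and the growth phase.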